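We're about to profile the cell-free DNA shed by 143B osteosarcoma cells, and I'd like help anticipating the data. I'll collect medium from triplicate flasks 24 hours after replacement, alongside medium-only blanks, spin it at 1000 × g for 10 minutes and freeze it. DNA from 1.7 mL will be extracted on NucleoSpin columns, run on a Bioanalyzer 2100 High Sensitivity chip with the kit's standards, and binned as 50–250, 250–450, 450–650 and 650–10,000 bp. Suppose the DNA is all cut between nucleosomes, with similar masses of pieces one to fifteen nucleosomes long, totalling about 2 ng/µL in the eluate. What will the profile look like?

The Bioanalyzer separates DNA by sieving, and its size axis becomes strongly compressed above roughly 700 bp. Fragments one nucleosome apart therefore separate well when short but overlap when long.

You won't see fifteen rungs. Expect three or four distinct peaks, at roughly 170, 350, 530 and 710 bp, followed by shoulders merging into one dominant hump around 1–3 kb. Each of your first three bins will hold about 7% of the mass, and the last about 80%, or 1.6 ng/µL.

That hump will look like a separate population of long DNA, although it is entirely nucleosomal. Don't attribute it to necrosis or active release. A long 1.5% agarose gel of concentrated DNA should resolve more rungs.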